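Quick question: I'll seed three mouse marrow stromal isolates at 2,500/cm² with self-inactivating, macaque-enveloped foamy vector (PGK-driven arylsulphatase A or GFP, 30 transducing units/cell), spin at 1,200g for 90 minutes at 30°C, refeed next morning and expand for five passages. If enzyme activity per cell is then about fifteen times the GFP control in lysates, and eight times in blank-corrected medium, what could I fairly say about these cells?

The signal begins with vector entering the cells and integrating. Enzyme carried over in the inoculum, or expressed from unintegrated DNA, could inflate an early reading, but refeeding and five passages should dilute both far below a fifteenfold excess. The new protein must then acquire its catalytic formylglycine in the endoplasmic reticulum. Any that misses this step goes uncounted, so the assay reports active enzyme. Endogenous sulphatases may also cleave the substrate, but they contribute to both groups and would tend to compress the ratio.

Most active enzyme travels to lysosomes through mannose-6-phosphate receptors, while some escapes into the medium, where it can persist, decay or be recaptured. The blank removes serum activity. Dying cells could also release enzyme, but supplying an appreciable fraction of the cellular content would require a comparable fraction to lyse. That is unlikely in healthy expanding cultures, whereas secretion is normal for overexpressed lysosomal enzymes. The eightfold and fifteenfold figures have different baselines, so their mismatch neither demonstrates a secretion defect nor gives the fraction secreted.

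The vector dose or transgene could conceivably alter the cells' identity. However, a self-inactivating vector with a moderate PGK promoter expressing a lysosomal hydrolase gives little reason to expect that. The GFP cells share the vector exposure, spin and expansion, and a phenotypic shift is very unlikely to raise endogenous activity fifteenfold. Marker and differentiation assays would be needed only to add a claim of retained multipotency.

It is fair to say that these stromal cultures were stably transduced over five passages, contain about fifteen times the control arylsulphatase activity, and release active enzyme at about eight times the control level. These are population averages. They support the cells as a candidate source of arylsulphatase A, with uptake and correction of deficient cells being a separate experiment.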